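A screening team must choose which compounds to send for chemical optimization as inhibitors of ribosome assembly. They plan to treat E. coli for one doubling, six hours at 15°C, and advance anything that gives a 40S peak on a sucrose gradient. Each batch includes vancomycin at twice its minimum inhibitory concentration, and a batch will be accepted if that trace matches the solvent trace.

Question 1. Could this plan reject a properly run batch?

Yes. Despite targeting the wall, vancomycin can generate a 40S particle under these conditions, possibly by lysis. Support is limited, so pilot that control.

Question 2. Could it advance the wrong compounds?

Yes. Damage products may sediment alongside real 50S precursors, so chemists could end up optimizing cell damage.

Question 3. What should a compound show before advancing?

Its particle should acquire labeled uridine within minutes, contain immature rRNA and assembly factors, and mature after washout. Translation should remain intact.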